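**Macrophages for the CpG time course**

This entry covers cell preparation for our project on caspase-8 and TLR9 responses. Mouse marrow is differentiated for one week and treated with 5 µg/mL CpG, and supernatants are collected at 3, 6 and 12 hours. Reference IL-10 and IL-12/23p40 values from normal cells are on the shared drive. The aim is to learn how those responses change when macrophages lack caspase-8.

1. Use Casp8 flox/flox LysM-Cre donors and Cre-negative littermates. Avoid flox/null animals, whose single excision may kill progenitors early and enrich undeleted cells.
2. Supply 100 ng/mL recombinant M-CSF throughout differentiation. L929 medium is variable, and pairing it with flox/null marrow risks recovering no knockouts.
3. Grow cells without necroptosis rescue, because necrostatin-1 and Ripk3 deletion conceal much of the cytokine phenotype.
4. Validate a pilot culture by cell count, deletion PCR and immunoblot. Not every laboratory gets the same outcome, and the timing rationale and high dose lack direct testing.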